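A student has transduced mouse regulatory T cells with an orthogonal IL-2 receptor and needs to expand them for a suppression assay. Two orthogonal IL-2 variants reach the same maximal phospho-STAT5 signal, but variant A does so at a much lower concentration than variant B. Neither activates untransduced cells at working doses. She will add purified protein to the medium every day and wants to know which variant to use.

**1. When can soluble potency point to the wrong variant?**

It can mislead when cells constitutively express the cytokine tethered to its own receptor. A weak ligand may then sustain signaling while a potent one barely signals.

**2. Does that describe her cultures?**

No. Her cells make only the receptor, and the ligand arrives through the medium, just as it did in her titration.

**3. What should she do?**

She should use variant A at a selective dose near the top of its curve and follow expansion with routine cell counts.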